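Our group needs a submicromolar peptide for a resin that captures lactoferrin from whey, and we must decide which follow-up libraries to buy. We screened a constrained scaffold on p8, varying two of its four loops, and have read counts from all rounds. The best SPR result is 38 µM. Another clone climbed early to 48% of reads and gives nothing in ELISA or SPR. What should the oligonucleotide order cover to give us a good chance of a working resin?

The order depends on the parents, so begin with what each measurement reflects.

1. A clone's next frequency is proportional to its present frequency times capture times amplification. Avidity on p8 boosts capture, and advantages compound: tenfold per round becomes a thousandfold over three.

2. ELISA and SPR get no such compounding. The abundant clone may therefore bind undetectably. Since starting affinity need not predict final affinity, ordering only for the 38 µM hit could exclude the better parent. Cover both.

3. Amplification also compounds, so abundance proves nothing alone. Try competition with the confirmed peptide, and order individual NNK substitutions at every non-cysteine position. Pan these twice, with and without lactoferrin, rejecting the clone if recovery and preferences match.

4. A residue moving from frequency F0 to F1 can gain at most 1−F0 or lose F0. Hence score gains as (F1−F0)/(1−F0) and losses as (F1−F0)/F0.

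5. Preferences in the two unvaried loops suggest contacts never optimized. Order a fully randomized library for each, holding the selected loops constant.

6. Capture still needs avidity, so build these on p8. Defer p3 oligonucleotides until improved clones are detectable monovalently.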